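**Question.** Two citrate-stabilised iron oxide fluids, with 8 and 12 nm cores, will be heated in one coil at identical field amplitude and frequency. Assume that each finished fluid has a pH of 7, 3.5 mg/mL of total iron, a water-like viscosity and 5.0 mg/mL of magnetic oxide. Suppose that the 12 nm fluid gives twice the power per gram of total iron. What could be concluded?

**Model answer.** Heating comparisons often founder on unequal fields, but these conditions are identical.

Dividing by all the iron treats a broad measurement as a specific one, which misleads if anything else contributes appreciably. In neurons, for example, a probe for actin monomers also labels filament ends and mitochondria, probably distorting comparisons between regions. The counterpart in ferrofluids is iron etched by warm citric acid into species that barely heat, making the particles appear inefficient unless magnetic mass is used.

That requires a pool of non-magnetic iron. The oxide is about 70% iron, so 5.0 mg/mL accounts for the whole 3.5 mg/mL in each fluid. Total iron is therefore an adequate basis. We can conclude that the 12 nm preparation's particles heat twice as well under these conditions, and report the values uncorrected, with amplitude and frequency.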